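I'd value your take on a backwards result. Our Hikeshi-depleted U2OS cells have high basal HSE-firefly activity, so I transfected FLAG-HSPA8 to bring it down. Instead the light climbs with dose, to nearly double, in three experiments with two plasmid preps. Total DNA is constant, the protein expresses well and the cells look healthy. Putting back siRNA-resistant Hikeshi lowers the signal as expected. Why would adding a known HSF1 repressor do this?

My best guess is that the extra Hsc70 is helping luciferase fold. Hikeshi imports Hsc70 into the nucleus, and more Hsc70 doesn't make up for the missing carrier. The added protein stays mostly cytoplasmic, unable to repress nuclear HSF1 but well placed to boost firefly, a chaperone client. The effect on luciferase is unproven, so check it as you fix the localization.

1. Titrate HSPA8 with a classical nuclear localization signal alongside your current construct, and stain for FLAG to see where each goes. It bypasses Hikeshi through importin-α/β, so it should lower the signal with dose.
2. Repeat the titration with constitutive firefly, in control and depleted cells. A similar rise points to the enzyme, which Renilla normalization won't reliably correct.
3. Measure firefly and HSPA1A mRNA. If they stay flat while the light climbs, use qPCR as your readout. If both rise, HSF1 activation is probably real, perhaps because excess Hsc70 sequesters cochaperones. Confirm with HSF1 knockdown or a mutant HSE.

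Your Hikeshi rescue fits this, since it restores import.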